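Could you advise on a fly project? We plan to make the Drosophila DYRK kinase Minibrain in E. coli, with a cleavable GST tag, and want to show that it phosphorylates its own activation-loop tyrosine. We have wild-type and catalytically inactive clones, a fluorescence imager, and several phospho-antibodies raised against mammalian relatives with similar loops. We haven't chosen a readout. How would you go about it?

I'd start with what your two clones can distinguish. They differ in all catalytic activity, whereas you want to identify one product of that activity. A control that removes many possible targets at once cannot tell you which of them a detector was seeing.

Inactive Minibrain will lack phosphate on the loop and on any other tyrosine that the enzyme normally modifies. A borrowed antibody could bind those others, give a perfectly clean negative lane, and lead you to overstate loop phosphorylation.

For the fly protein this is only a suspicion, but the phospho-HIPK2 (Tyr361) antibody, used to report Tyr321 of mammalian DYRK1A, still detects bacterial DYRK1A-Y321F, probably through other phosphotyrosines. Neither a similar loop nor previous use assigns a band to a residue.

So make a third clone, with the loop tyrosine changed to phenylalanine, and express all three together. Screen your antibodies alongside a general phosphotyrosine antibody, taking the inactive lane as background and dividing each signal by total Minibrain. Any candidate that still detects the new mutant is not site-specific. If one loses the band, confirm that the mutant autophosphorylates elsewhere, since it might simply be a second dead kinase. Should the panel be ambiguous, map the wild-type protein by tandem mass spectrometry.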